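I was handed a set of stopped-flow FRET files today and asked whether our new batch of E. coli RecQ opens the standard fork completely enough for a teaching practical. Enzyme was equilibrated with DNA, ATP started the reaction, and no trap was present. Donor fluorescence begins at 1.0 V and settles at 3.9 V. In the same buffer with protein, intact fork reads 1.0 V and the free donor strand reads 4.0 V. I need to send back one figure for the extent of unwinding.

A hurried figure could understate the enzyme's ability if it came from a low plateau in a reaction started with ATP. Some of that shortfall can reflect mixing order, and I would then compare it with enzyme preincubated in ATP and magnesium and started with DNA.

That concern needs a trace that stops well short of completion. Here the fraction unwound is (3.9 − 1.0)/(4.0 − 1.0), or about 0.97. There is essentially no missing yield for another order to recover, so I will analyze the files as usual.

I will convert each trace using those two standards, fit F(t) = A[1 − exp(−kt)], and add another exponential only if the residuals call for it. Then I will average the total amplitudes across shots and check that a control without ATP stays flat.

Provided that holds, my reply will say that this batch unwinds about 97% of the standard fork under multiple-turnover conditions, with enzyme and DNA premixed. That answers the question for the practical, and the protocol can stay as it is.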